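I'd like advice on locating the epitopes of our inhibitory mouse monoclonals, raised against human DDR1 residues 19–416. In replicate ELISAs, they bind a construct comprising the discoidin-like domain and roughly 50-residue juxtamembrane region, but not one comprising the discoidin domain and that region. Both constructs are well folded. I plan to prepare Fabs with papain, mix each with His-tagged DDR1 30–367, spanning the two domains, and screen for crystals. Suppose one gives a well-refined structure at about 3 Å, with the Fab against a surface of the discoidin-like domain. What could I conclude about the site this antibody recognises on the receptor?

A Fab retains the complete binding site of its parent antibody, so a co-crystal shows directly which antigen surface its complementarity-determining regions recognise. At about 3 Å, a well-refined structure defines that footprint and most of the contacting residues, although individual hydrogen bonds, waters and some side-chain orientations remain uncertain. The recognition interface is normally easy to distinguish from lattice contacts because it is centred on those loops and buries a substantial area, roughly 600–900 Å² on the antigen.

Your crystallisation construct omits residues 368–416, which were in the immunogen, so it is reasonable to ask whether part of the epitope has been removed. The ELISAs largely answer this. Both constructs contain the juxtamembrane region, yet only the one with the discoidin-like domain binds, and misfolding does not explain the negative result. The region is therefore insufficient for binding. For it to matter, it would have to supply an essential part of a composite epitope. That is unlikely for a flexible stalk, and a Fab forming a full interface with 30–367 shows that binding occurs without it. An additional peripheral contact, conceivable if the footprint adjoined the C-terminus, would not move the site.

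You could therefore conclude that this antibody recognises the observed surface of the discoidin-like domain, and list the residues it buries as the structural epitope. Crystallography and ELISA would independently agree on the domain. The site would lie outside the collagen-binding discoidin domain, which argues against the antibody inhibiting by directly occupying the collagen site, although the structure alone would not establish how it does inhibit.

The residue-level assignment applies to the antibody you crystallised. The others map to the same domain by ELISA, and competition with this Fab, or point mutations within its footprint, would tell you which of them share its site.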